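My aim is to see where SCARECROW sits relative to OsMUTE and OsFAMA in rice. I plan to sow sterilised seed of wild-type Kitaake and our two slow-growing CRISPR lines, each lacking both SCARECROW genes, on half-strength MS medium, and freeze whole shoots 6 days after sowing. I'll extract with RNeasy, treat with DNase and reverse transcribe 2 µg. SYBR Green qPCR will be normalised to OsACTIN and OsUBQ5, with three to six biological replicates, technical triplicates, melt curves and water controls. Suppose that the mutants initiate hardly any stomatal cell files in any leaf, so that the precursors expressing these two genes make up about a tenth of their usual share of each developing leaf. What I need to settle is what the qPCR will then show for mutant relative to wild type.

The mutants grow slowly, so at 6 days they will be developmentally a little younger than Kitaake. OsMUTE and OsFAMA are expressed transiently in the developing zone near each leaf base, which means that a whole-shoot measurement depends on how much of that tissue the shoot contains. Could delay alone give me low values?

It would have to shrink the developing zones severely as a fraction of the shoot. Smaller size alone will not do that, because I use equal RNA input and normalise to OsACTIN and OsUBQ5. Rice already has several leaves initiated in the embryo, and even a delayed 6-day seedling will have young leaves forming epidermis. A younger shoot may, if anything, be richer in such tissue. Stage might shift the ratio by roughly twofold at most in either direction, whereas the precursors are depleted tenfold in every developing leaf. Matching stages would leave that deficit in place.

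I therefore expect both OsMUTE and OsFAMA to be strongly reduced in both mutant lines, to roughly a tenth of wild type if the remaining precursors express them normally. That is about 3.3 cycles later after normalisation, well within what three to six biological replicates can resolve. The result would fit SCARECROW acting earlier in the pathway than both genes, at the initiation of stomatal files, with their transcripts falling because few cells reach the stages that express them. I will keep the 6-day harvest.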